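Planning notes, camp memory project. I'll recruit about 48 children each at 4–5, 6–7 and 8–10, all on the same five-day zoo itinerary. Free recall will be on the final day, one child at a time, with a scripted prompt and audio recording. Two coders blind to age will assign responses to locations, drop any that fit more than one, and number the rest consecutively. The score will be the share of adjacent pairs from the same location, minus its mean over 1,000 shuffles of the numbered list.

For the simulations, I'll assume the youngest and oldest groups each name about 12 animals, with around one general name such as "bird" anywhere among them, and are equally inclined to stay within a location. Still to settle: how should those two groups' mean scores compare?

I'm borrowing a measure developed for word lists, where every item belongs to exactly one category and neighbours in the scored list were neighbours when spoken. Zoo recall doesn't quite have those properties. A name like "bird" may fit several locations, and dropping it joins two responses that were never adjacent. If a child says "lion, bird, zebra", I could count a same-location pair even though the child mentally visited the aviary in between. Dropping a name from the middle of a real run could also lose a matching pair.

How much could that matter? One deletion from 12 responses leaves 11 names and 10 pairs, at most one of which is newly created. That pair can shift an individual score by roughly 0.1, and the average shift will be much smaller, since only some joins are misleading. The shuffles use the same shortened list, so the baseline reflects its length and composition. To create an age difference, deletions would have to be more frequent or differently placed in one group. I've assumed about one in each, falling anywhere, so any small bias is shared.

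I also wonder about relying on shuffle subtraction to make lists comparable, because the room for scoring above chance depends on list length and the number of locations represented. Here, though, both groups have the same length, itinerary and tendency to stay in a location. Nothing in my assumptions gives them different mixes of locations.

I should therefore expect the youngest and oldest groups to have essentially equal mean scores, differing only by sampling noise. Both will be above zero if their shared tendency to stay exceeds chance, and near zero otherwise. In the real recordings I'll tally dropped names by age to check that assumption, but the simulation can go ahead with an expected difference of zero.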